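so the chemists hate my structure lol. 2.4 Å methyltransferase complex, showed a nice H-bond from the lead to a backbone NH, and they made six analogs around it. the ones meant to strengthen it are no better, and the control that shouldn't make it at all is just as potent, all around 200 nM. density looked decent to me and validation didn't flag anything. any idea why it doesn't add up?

I'd believe the chemistry and recheck the pose. At 2.4 Å you can't distinguish C, N and O, and a wrongly oriented ligand can fit well and pass validation. There are three explanations worth considering, likeliest first.

1. The ligand, or the ring making the contact, is flipped or shifted. Delete it and nearby waters, refine with simulated annealing, and inspect the omit map alongside your original difference map. Then refine every plausible orientation with fresh restraints, checking tautomers too. Compare difference peaks, neighboring B factors and torsions in Mogul, and ask which pose explains all six analogs. Make sure you haven't built partly into leftover SAH or buffer density. If the acceptor happens to be a quinoline N-oxide, also try the 2-quinolone, though your map may not separate them. The oxygen can move to the neighboring carbon, probably in the beam, and its contacts then won't explain the lead's potency.

2. The bond is real but contributes little. Both partners give up water to form it, so the net gain can be near zero, especially at an exposed site. The control could also recruit a bridging water. If so, that position is free for tuning solubility or metabolism.

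3. The assay has hit its floor. Methyltransferases are slow and often assayed at high concentration, and about 400 nM active enzyme would make every tight binder read 200 nM. Repeat the lead, the control and one strengthened analog with fivefold less enzyme. If the IC50s fall, you were titrating protein. With a coupled readout, also test against the detection system alone, spiked with SAH.

Look up the enzyme concentration first, since that takes a minute, then spend the afternoon on alternative poses. Check the bond itself too: you want roughly 2.8 to 3.2 Å, with the acceptor near the NH direction.

If it's still ambiguous, soak the control compound, and get Kd values by SPR or ITC with the same cofactor state as the assay. A brominated analog collected just above the Br edge, around 0.91 Å, would give you an anomalous marker for orientation. Meanwhile, I'd show the chemists the competing poses and pause further analogs aimed at that bond.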